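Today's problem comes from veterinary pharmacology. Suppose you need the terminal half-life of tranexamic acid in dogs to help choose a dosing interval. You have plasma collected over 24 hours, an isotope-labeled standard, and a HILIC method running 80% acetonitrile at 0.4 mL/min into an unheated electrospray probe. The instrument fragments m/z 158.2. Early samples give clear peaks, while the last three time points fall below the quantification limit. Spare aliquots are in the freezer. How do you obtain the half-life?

Begin by recovering those late points. Fitting only the early ones risks mistaking distribution for elimination and giving too short a half-life.

The missing sensitivity may be sitting 41 units above your precursor. In this kind of source and eluent, tranexamic acid can appear almost entirely as its acetonitrile adduct, m/z 199.3. Faster flow and more nebulizing gas favor the adduct, so tuning for total signal can wipe out 158.2.

First, acquire full scans of a standard through the column, because flow injection can exaggerate the protonated ion's share.

Second, vary the nebulizing gas and LC flow. Record both absolute intensities and their ratio.

Third, apply strong drying. If the adduct still dominates, adopt it as the precursor. This is the decision that matters most, since it can lower your limit severalfold. A sixfold improvement would let you follow the drug for about two and a half more half-lives.

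Fourth, quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2. These fragments are more selective than solvent loss. Calibrate on area ratios to the labeled standard's adduct.

Fifth, fix the conditions. Start from 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. Cutting acetonitrile sharply would sacrifice retention.

Sixth, validate, because the evidence comes from one instrument model. Where both precursors are measurable, compare slopes, matrix factors and sample concentrations, and keep 158.2 if it performs better. Extend calibration to the limit you need, and verify accuracy within ±20% and a CV of at most 20% there. Signal-to-noise alone is insufficient.

Finally, reassay the aliquots and regress the natural logarithm of concentration on time for at least three terminal points per dog. The half-life is 0.693 divided by the magnitude of that slope.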